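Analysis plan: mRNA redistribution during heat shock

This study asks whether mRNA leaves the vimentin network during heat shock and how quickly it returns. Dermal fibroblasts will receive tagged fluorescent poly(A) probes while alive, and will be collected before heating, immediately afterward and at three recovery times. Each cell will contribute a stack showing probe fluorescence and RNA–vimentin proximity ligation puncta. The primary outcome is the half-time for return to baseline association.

The half-time will be estimated from puncta per probe volume, so contacts must remain detectable throughout. Routine paraformaldehyde fixation, even in cytoskeletal buffer, can depress counts and obscure the dip. Since hybridization precedes fixation, all samples will instead receive the treatment suited to vimentin: 10 minutes in cold methanol, then 2 minutes in cold acetone. This choice has limited validation, so we will first compare both fixatives on ligation signal above untagged-probe background, confirming that probe volume and filaments are retained. Matching immunofluorescence will not count as evidence of equivalence.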